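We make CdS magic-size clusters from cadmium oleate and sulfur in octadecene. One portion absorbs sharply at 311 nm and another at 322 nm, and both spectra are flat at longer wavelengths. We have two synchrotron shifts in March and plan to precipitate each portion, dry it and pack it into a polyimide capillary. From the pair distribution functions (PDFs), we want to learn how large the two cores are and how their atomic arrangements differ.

A PDF sums atom pairs from everything in the capillary at the moment of exposure. A cluster contributes no internal distances beyond its diameter, whereas an ordinary quantum dot contributes many longer ones. Any dots therefore make the clusters look larger and more ordered.

Purification can turn some oleate-capped clusters into dots, so clean starting spectra cannot vouch for your powders. Phenylacetate-capped clusters tolerate washing better, for unknown reasons. The procedure follows from keeping the capillary's contents uniform.

1. Because the damage occurs during workup, change the ligand beforehand. Make the cadmium precursor with phenylacetic acid.

2. Because prolonged heating also makes dots, stop before they nucleate. Start from the oleate conditions of 4:1 cadmium to sulfur, 30 mmol/kg sulfur in octadecene, and 180 °C for 20 minutes under nitrogen. Adjust for solubility and reactivity.

3. Because temperature selects the isomer, incubate portions separately until absorption plateaus. The oleate guides are about 20 hours at 4 °C for 311 nm, or 60 °C for 322 nm.

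4. Because alcohols can favor 311 nm, test an aprotic antisolvent on an aliquot alongside three volumes of isopropanol per volume of toluene. Wash only enough to remove free ligand. Spectra before washing, after each wash and after drying should show a stationary peak about 10 nm wide, with nothing new at longer wavelengths.

5. Because even powders can switch to 311 nm at 15 °C and back at 50 °C, time your material's conversion and control temperature through drying, transport and exposure. Vacuum-dry quickly and measure promptly.

6. Because changes can continue at the beamline, repeat the absorption afterward. Sharp PDF correlations should end by 10–20 Å. Both isomers have peaks near 2.46 and 4.15 Å, so compare 5–17 Å, where the 8 Å feature splits for the 322 nm form.

Support for phenylacetate is qualitative and laboratories report mixed results, so rehearse these checks before March. Matching absorption suggests, without proving, that both ligands give the same core.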